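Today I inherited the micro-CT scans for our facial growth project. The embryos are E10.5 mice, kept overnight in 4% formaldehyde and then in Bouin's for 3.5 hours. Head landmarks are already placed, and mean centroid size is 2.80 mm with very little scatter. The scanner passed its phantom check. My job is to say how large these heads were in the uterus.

The phantom only vouches for the scanner, and heads that all shrank alike would still cluster tightly. What I need is the fraction this fixative leaves. Bouin's can remove roughly 26–27% of linear size, so my habitual 10–20% allowance is too small.

I will calculate 2.80/0.735 and report about 3.8 mm, with the measurement and divisor beside it. Centroid size is a length, so no cube root is involved. Adding 26.5% would give only 3.5 mm, because the loss was a share of the larger, fresh head.

I am assuming equal shrinkage along all axes and letting freshly dissected size stand for uterine size. Support for the divisor is slim and varies between labs. With our next litter, I will photograph each embryo submerged in one pose when fresh, fixed and scanned, then divide each mean centroid size by the fresh mean.

Any formaldehyde–glutaraldehyde specimens will need their own factor, since they lose only about 2–8%. Even those can deform when scanned in air, so shape gets a separate check.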